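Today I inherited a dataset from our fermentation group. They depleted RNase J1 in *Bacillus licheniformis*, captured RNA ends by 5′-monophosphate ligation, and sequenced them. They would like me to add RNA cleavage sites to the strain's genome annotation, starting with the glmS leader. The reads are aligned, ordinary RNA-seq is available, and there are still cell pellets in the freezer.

My worry is that glmS self-cleavage produces a 5′-hydroxyl, which this ligation misses. Any peak there must reflect a later event. In *B. subtilis* without RNase J1, something still unidentified clips two nucleotides from that end and leaves a monophosphate. The true first nucleotide, +1, is essentially blank, while +3 stands out. Annotating such a peak would get both the bond and the end chemistry wrong.

I cannot assume that another species has the same offset, so I need to measure it.

I'll begin with positions exceeding 10 reads per million coding-sequence reads and 7.5 times the 90% winsorized mean of the downstream 50 nt, excluding the nearest two. Then comes the decisive experiment. From the pellets, I'll make an end-enriched library by cDNA circularization, which detects ends whatever their phosphorylation. An end unique to that library, 2 nt upstream of the ligation peak, would point to trimming. Ideally I'll also find an abutting 3′ end after dephosphorylation, although exonucleases may erode it. I'll annotate the original end and label shifted peaks as probable trimming products.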